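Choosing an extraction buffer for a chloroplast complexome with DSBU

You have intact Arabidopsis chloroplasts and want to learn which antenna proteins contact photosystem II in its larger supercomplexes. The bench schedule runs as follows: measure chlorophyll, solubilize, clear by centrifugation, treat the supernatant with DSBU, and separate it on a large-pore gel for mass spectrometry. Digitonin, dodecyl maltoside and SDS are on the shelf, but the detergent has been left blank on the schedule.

Use digitonin and run an ordinary blue native gel.

Digitonin becomes a poor extractant when chloroplasts are cross-linked while still intact, possibly because the links lock the crowded thylakoids together. Such samples call for 1% SDS, with the covalent links holding the assemblies together. Your schedule adds DSBU to the cleared supernatant, so the detergent meets untreated membranes. SDS at that stage would take the supercomplexes apart before anything had linked them.

1. Keep the chloroplasts cold, measure chlorophyll and pellet equal aliquots.
2. Resuspend them in your usual digitonin buffer and solubilize on ice. Choose a buffer such as HEPES, and leave out primary amines such as Tris and aminocaproic acid, which compete for DSBU.
3. Centrifuge in the cold and collect the supernatant.
4. Set aside a portion to receive DMSO alone. Treat the rest with DSBU freshly dissolved in dry DMSO, using your usual dose and time. If these are not established, titrate on small portions first.
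5. Quench the reaction with Tris.
6. Add Coomassie loading solution and run the large-pore gradient gel in the cold with the normal Coomassie cathode buffer. Include native mass standards.
7. Cut each lane into equal slices, digest with trypsin and analyze the peptides by mass spectrometry.
8. Plot iBAQ intensity along the lane for each protein, and search the spectra for cross-linked peptides.

Check that known photosystem II subunits cluster together, and compare with the DMSO lane to see whether cross-linking has shifted the profiles. Support each proposed antenna contact with interprotein cross-links, since comigration alone does not show that two proteins touch. A missing link does not rule a contact out.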